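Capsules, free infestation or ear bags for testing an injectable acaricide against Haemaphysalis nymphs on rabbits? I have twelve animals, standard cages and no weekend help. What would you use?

I'd use ear bags. Haemaphysalis nymphs feed well on ears, and bags retain dead and engorged ticks in standard cages. Randomize six rabbits to treatment and six to vehicle, with about 50 nymphs on one ear each. Tape a closely woven cotton bag to the clipped ear base, loosely enough to avoid swelling, and add a soft collar, introduced a few days beforehand.

Infest early Monday, timing the injection to give the interval you want to test. Check ears and collect detached ticks daily, then remove all ticks, bags and collars on Friday, leaving only routine facility care for the weekend. Some nymphs may still be feeding, so make live ticks at 96 hours, attached or dropped, your primary endpoint. Weigh the engorged ones and hold them at about 25°C and 90% humidity to score molting. Use the other ear for any rechallenge, and watch control yields because rabbits acquire tick resistance.

Back capsules are better if ears become irritated or you need separate tick groups on one animal, but their edges can lift. Free infestation needs tick-proof caging and loses ticks to grooming, so I'd skip it.

Make each bag a sleeve with its far end folded and taped, so you can collect without disturbing the base seal.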